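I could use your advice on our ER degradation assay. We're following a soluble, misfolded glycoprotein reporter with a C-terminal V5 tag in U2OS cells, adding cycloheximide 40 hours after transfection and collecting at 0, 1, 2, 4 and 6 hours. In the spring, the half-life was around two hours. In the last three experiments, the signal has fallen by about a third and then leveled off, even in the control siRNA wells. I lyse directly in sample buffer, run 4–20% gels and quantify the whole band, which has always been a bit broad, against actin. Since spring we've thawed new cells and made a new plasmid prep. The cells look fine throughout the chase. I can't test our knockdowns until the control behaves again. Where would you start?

I'd start by digesting your leftover 0 and 6 hour lysates with Endo H and running them beside undigested samples on a single-percentage gel suited to the reporter. My best bet is that expression is now higher with the new prep or cells, and your broad band hides a stable pool, such as untranslocated, unglycosylated reporter. A 4–20% gel could easily merge that with the form being degraded. Dilute the lysates to about 0.5% SDS or less for digestion.

If the persistent species already runs at the deglycosylated position and doesn't shift, it probably never entered the ER. Quantify the glycosylated band alone, and you may recover your two-hour half-life. If it does shift, it's probably ER reporter that has aggregated or overwhelmed degradation. To check, lyse fresh cells in 1% Triton, spin at 16,000 g for 15 minutes and blot both fractions, since direct lysis in sample buffer counts aggregates too.

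For either cause, try a half, a quarter and a tenth of your usual DNA, made up with empty vector, and chase at 20 to 24 hours. Include the spring prep if any remains. If transient expression stays troublesome, make a low-expressing stable or inducible line.

The next suspect is incomplete translation arrest, since continued synthesis also produces a plateau. Use fresh cycloheximide at 100 µg/mL in that same experiment, and probe your existing lysates for c-Myc, which should be mostly gone by two hours.

If low expression and fresh drug don't restore decay, test the cells for mycoplasma, thaw an earlier vial and sequence the new prep. Before returning to the knockdowns, confirm that 10 µM MG132 or a p97 inhibitor blocks the restored decay, and check that your chosen DNA dose still behaves with control siRNA.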